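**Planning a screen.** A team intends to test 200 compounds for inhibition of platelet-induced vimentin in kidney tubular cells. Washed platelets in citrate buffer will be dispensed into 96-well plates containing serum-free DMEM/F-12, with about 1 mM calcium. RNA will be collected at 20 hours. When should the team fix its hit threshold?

A threshold depends on the gap between stimulated and resting controls. Here the stimulus is activatable and loses its chemical restraint on dispensing. Such material may be partly spent before reaching its target, narrowing that gap on every plate.

Medium calcium can blunt platelet-induced EMT expression in carcinoma cells, probably through activation before contact. If tubular cultures behave similarly, real inhibitors could disappear into the noise.

The threshold should therefore wait for an EGTA titration, with the chelator dispensed just before platelets. In DMEM, sparse evidence favors a calcium-matched 2 mM, with induction almost gone above 3 mM. This medium needs lower doses, such as 0, 0.5, 0.75, 1, 1.25 and 2 mM. Select whichever maximizes induction without altering baseline, attachment or the TGF-β response, even if that is zero. Then set the threshold from replicate controls at that dose.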